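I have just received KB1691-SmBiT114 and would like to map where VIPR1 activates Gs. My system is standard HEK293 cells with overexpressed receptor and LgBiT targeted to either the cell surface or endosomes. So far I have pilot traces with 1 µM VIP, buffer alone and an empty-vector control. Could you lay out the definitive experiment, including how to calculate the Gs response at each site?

KB1691 recruitment contains a Gq/11-dependent signal as well as a Gs signal when a receptor activates both families, as VIPR1 does. Expect a quick, short-lived Gq/11 contribution at the surface and little at endosomes. Because it requires both agonist and receptor, your present controls cannot distinguish it from Gs. The essential change is to inhibit Gq/11 and measure what is left at each site.

1. Roughly 24 hours after transfecting, rinse and detach each batch, then spin for 3 minutes at 500 × g.
2. Take up the pellets in 135 mM NaCl, 5 mM KCl, 1.8 mM CaCl₂, 0.4 mM MgCl₂ and 20 mM HEPES (pH 7.4), containing 5 µM coelenterazine-h.
3. Divide each batch between two tubes. **Add YM-254890 to 1 µM in one**, and match the solvent with 0.1% DMSO in the other.
4. Load white plates at 100 µL per well and hold them at 37°C for 30 minutes. **The drug stays in until the last reading.**
5. Measure every 30 seconds for 5 minutes, add 1 µM VIP or vehicle to wells from every tube, and continue for 30 minutes.
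6. Normalize each well's signal, L, to its baseline average, L₀. For each tube, ΔLum is mean(L/L₀, VIP) − mean(L/L₀, vehicle).
7. Take ΔLum with YM-254890 as Gs, and the DMSO curve minus that curve as approximately Gq/11. Examine their shapes before calculating areas, because short, early windows suffer most. Wherever treated and untreated traces coincide, later runs can skip the drug.

To validate the result, check that YM-254890 silences a p63RhoGEF recruitment sensor, removes any residual response in cells lacking Gαs and Gαolf, and changes nothing in cells lacking Gαq and Gα11. Support for this approach is limited to two overexpressed, strongly stimulated receptors in HEK293 cells. It does not prove that the sensor binds Gq/11 directly, and interactions between the pathways may skew the subtraction.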